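Antibody staining is meant to show where a protein lives. To let antibodies into cysts of the parasite Toxoplasma, microscopists add detergent. Prolonged exposure, however, can lift a protein off the margin of older cysts, suggesting that it moves inward as they mature. The act of gaining access can remove the thing being sought, a hazard that extends well beyond microscopy.

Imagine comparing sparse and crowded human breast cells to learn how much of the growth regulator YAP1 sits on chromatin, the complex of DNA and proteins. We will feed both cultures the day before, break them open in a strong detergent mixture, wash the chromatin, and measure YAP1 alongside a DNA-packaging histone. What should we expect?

Once more, the sample meets a solvent before it meets the detector, and its most lightly tethered parts are the likeliest to drift away. Chromatin takes the place of the cyst margin, with YAP1 as its vulnerable passenger. Biology predicts more bound YAP1 in sparse cells, but we might see little in either culture and decide that crowding is irrelevant. The firmly bound histone would give no warning.

Such washout troubles some labs and spares others, and nobody knows why. Ordinary fractionation, checked by microscopy, remains suitable for asking whether YAP1 is nuclear. To measure chromatin association through harsh washes, first fasten proteins together in rinsed, intact cells with the reversible crosslinker DSP, at 1 mM for 30 minutes. After quenching, even 6 M guanidine leaves YAP1 with chromatin while clearing most background protein. Undo the links with a reducing agent just before blotting, and check the result against both stained cells and a sample without DSP.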